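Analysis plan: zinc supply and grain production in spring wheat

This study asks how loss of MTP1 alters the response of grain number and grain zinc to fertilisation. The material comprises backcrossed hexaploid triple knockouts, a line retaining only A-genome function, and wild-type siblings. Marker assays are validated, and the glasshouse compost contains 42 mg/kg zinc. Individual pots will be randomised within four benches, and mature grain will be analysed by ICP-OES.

The reference treatment will be sand and perlite with 0.005 µM ZnSO₄. Unamended compost cannot serve, because knockout nodes let surplus zinc through to the flowers, sterilising both sexes. Comparing compost treatments would leave no knockout grain to analyse. Soil at 20 mg/kg is also unsuitable, despite supporting normal height.

1. At least 30 progeny of single-allele parents will be genotyped per knockout required. Plants retaining one allele will be kept in compost as fertile reserves.
2. Seedlings of every genotype will have their roots washed completely clean before entering a 1:1 mixture, by volume, of sand and perlite.
3. Pots will be fed three times weekly to maturity. Besides zinc, the feed will contain KNO₃ (5 mM), NaNO₃ (2 mM), Ca(NO₃)₂ (1.5 mM), MgSO₄ (1 mM), KH₂PO₄ (0.5 mM), FeEDTA (25 µM), KCl (5 µM), H₃BO₃ (1 µM), MnCl₂ (0.6 µM), CuCl₂ (0.2 µM), Na₂MoO₄ (0.1 µM) and MES (2.5 mM, pH 5.8).
4. Immediately before anthesis, iodine-black pollen will count as evidence of rescue. Starchless pollen or anthers nearer 2 mm than 4 mm will flag possible toxicity. Alexander staining alone will not qualify, as it can colour dead pollen red.
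5. Poor fertility will trigger anther analysis before any feed change, with zinc above about 230 mg/kg indicating excess.
6. A pilot will raise zinc stepwise from the reference to choose doses spanning the loss of fertility.

Grain number will be modelled by genotype, dose, their interaction and bench. Sterile plants will score zero for grain number and have no grain zinc value. The A-genome line will supply mutant grain at higher doses.

Prior evidence is sparse, comes from one cultivar and does not separate medium from zinc supply. The main experiment will therefore proceed only if pilot knockouts at the reference dose set seed comparably to their siblings.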